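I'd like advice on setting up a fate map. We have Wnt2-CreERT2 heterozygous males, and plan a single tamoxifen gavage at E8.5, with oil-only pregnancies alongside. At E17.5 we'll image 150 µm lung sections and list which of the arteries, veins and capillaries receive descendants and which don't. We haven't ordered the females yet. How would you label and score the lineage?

Most people would ask first about tamoxifen-independent leak, but your oil-only pregnancies will expose that.

I'd concentrate on "which don't". That list assumes that a passing treatment reaches all branches of a population. Members that it skips still do their normal work, so the population gets less credit than it has earned. Neuroanatomists meet this when a small tracer injection misses the earliest-born cortical neurons, and a rule based on lack of tracer sweeps that whole cohort into another class.

In your embryos, a progenitor that fails to recombine during the pulse leaves only unmarked offspring. You could see well-labelled proximal vessels, find nothing in capillaries, and wrongly give them different ancestors.

Brightness won't tell you which reporter avoids this. Even at the same Rosa26 locus, recombination can differ by over an order of magnitude. With your driver, R26R-EYFP is dimmer than mTmG but marks many more cells, though the reason isn't known.

Use EYFP/mTmG females, so that littermates inherit one reporter or the other and share a tamoxifen exposure. Measure labelled cells as a fraction of live cells, comparing within each of several litters. Build the map from EYFP sections amplified with anti-GFP, identify capillaries as endomucin-positive and VWF-negative, and report each compartment's labelled fraction as a lower bound.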